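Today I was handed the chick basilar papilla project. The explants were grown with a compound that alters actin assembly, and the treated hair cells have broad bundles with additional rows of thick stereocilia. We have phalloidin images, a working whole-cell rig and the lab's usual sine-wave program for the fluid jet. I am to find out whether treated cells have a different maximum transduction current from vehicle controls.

My first thought is to turn up the jet until the current saturates. But these bundles may move poorly, and their rows could split before all the channels open. Gentle and hard driving would then both read low, mainly in the treated group.

I need an excitatory offset. I'll program two identical bursts with a sustained push toward the tallest row between them, trying five cycles at 50 Hz and a 100 ms push. Pilot cells will tell me which drives separate rows, and whether the second burst belongs during or just after the push. That timing then stays fixed.

In each cell I'll hold the sinusoid at a safe level, start the offset near a quarter of its peak drive, and increase it cautiously until the second response stops growing. Dividing the second peak-to-peak current by the first gives my ratio. Anything reproducibly above one suggests missed current, provided bursts without the push match.

I'll report both currents and the ratio, marking unsaturated values as lower bounds. The support is thin and comes from mice, so my own ratios must show whether chick cells gain anything.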